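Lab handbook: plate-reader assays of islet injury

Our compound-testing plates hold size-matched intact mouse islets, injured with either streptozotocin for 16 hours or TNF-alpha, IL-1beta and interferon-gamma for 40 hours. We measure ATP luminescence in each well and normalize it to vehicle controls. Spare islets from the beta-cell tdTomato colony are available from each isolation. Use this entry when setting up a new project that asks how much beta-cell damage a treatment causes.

1. Test selectivity first, because luminescence combines all cell types. Cytokines kill both populations, and streptozotocin can go from selective near 1 mM to killing almost everything at 1.5 mM.
2. Titrate on reporter islets, since those doses have limited support.
3. Run viability-stained, dispersed islets plus supernatant through the cytometer, so shed cells count.
4. Divide each type's living percentage of all cells, dead included, by its vehicle value to estimate survival.
5. Call injury selective only if beta-cell survival drops while non-beta survival stays near one. Otherwise, lower the dose or report whole-islet injury.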